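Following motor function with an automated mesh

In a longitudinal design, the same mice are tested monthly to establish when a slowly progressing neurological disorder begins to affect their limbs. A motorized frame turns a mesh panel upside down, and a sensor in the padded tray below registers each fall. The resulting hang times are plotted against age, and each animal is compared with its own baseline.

A flat curve can conceal substantial decline. Mesh lets a weakening mouse preserve its time by staying motionless, anchored by hind paws and tail. Neither precise sensors nor repeated measurements correct this.

Film every session and score movement, hooking and tail wrapping. At each age, also suspend the mice from one 3 mm rod over padding, where they must lift their hindquarters to travel. Record that lift, travel and falls within 60 seconds, treating arrival at an end post as success. Confirm that practiced controls manage it, and remember that failure can also reflect incoordination.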